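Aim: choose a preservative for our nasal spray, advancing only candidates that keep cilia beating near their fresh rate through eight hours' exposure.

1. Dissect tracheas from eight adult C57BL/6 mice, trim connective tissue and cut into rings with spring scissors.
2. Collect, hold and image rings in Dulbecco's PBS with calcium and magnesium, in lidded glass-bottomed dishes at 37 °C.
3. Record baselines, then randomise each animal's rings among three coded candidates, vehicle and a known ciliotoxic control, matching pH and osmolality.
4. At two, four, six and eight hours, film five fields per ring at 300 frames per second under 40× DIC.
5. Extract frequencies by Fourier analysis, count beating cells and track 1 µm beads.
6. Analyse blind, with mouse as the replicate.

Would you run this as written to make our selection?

A tracheal ring in this experiment is cut from its blood supply, warmed to 37 °C and expected to keep its cilia working for eight hours. Dynein consumes ATP with every stroke, while the cells also pay for ion pumping and repair at the cut edges. Dulbecco's PBS with calcium and magnesium supports junctions and signalling, but as specified it contains no glucose, pyruvate or amino acids. Internal reserves may sustain a convincing baseline and early readings, then run down during the later ones.

That matters because candidates must stay near their fresh rate. If starvation slows every ring, a harmless preservative could fail. The vehicle arm would reveal the decline, but dividing by it would not fully rescue the comparison, since energy-depleted cells may succumb to membrane damage that fed cells would withstand. The ranking could then reflect tolerance under starvation. The ciliotoxic control would probably stop beating either way, so it offers little reassurance.

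Other concerns are weaker. Oxygen should reach the epithelium of thin, open rings in shallow liquid. Lids limit evaporation, and phosphate holds pH without carbon dioxide. Cutting can briefly stimulate beating, but randomising rings within each animal spreads that disturbance across treatments. Filming at 300 frames per second comfortably resolves beats of roughly 10 to 25 Hz, while cell counts and bead tracking guard against measuring only vigorous survivors. Continuous immersion is harsher than a spray that is gradually cleared, but sustained exposure is the stated test.

I would make one change before running the selection: collect, hold and image the rings in a serum-free nutrient medium buffered for room air, such as HEPES-buffered DMEM with glucose, keeping pH and osmolality matched. Serum should stay out because it can bind preservatives. As a precaution, first confirm that vehicle rings remain near baseline for eight hours in that medium. I am fairly confident that plain PBS risks rejecting acceptable candidates, though less sure how early the decline would begin.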